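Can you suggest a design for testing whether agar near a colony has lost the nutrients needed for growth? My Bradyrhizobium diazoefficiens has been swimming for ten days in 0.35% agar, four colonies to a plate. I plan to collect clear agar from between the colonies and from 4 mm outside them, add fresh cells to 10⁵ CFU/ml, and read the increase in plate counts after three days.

Your samples probably already contain far more bacteria than you would add. Allow for about 10⁸ CFU/ml between colonies and 10⁷ at 4 mm, although extrapolating from the visible edge might suggest only 10⁵. These residents would swamp your readout and consume nutrients.

Check those rough figures by dispersing 100 µl of agar in 900 µl of diluent and plating total dilutions of 10⁻² to 10⁻⁶. For the growth test, centrifuge undiluted agar, filter-sterilise the liquid and confirm sterility before inoculating. Treat agar from an uninoculated plate identically as your control.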